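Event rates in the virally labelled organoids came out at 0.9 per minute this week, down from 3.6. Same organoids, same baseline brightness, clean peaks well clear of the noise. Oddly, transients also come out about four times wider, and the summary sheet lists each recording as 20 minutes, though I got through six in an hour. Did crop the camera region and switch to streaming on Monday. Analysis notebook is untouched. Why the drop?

The drop is almost certainly a time-base error. Cropping and streaming let the camera run about four times faster, while the untouched notebook still assumes the old frame interval. That stretches every recording fourfold, making events look four times rarer and four times wider. Six 20-minute recordings can't fit in an hour, but six 5-minute ones can. Corrected, your 0.9 per minute becomes about 3.6, just as before.

To confirm, open one file from this week and one from last week, and calculate the actual frame interval from the timestamps. Compare both with the value in the notebook, probably called fs, fps or dt. Don't rely on the requested interval, which streaming often ignores. If there are no timestamps, time an acquisition with a stopwatch and divide by the frame count.

Then rerun everything recorded since Monday, with these changes:

- Use each file's measured frame rate, since the factor may not be exactly four.
- Define smoothing, baseline windows, minimum peak width and peak spacing in seconds, then convert to frames. Anything fixed in frames now covers a quarter of the time, which can split events or pull the baseline up into them.
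- For a close comparison of amplitudes and widths, downsample the new traces to the old rate, because faster sampling catches peaks more fully.

The widths should return to their old values along with the rate. If a difference remains, check whether the crop excluded active regions by applying the same crop to an older movie.

This week's data are still usable, although five minutes gives only about 18 events per trace, so individual rates will be noisier. If you want a true 20 minutes next time, collect four times as many frames or return to timed acquisition, which also limits light exposure. Have the notebook print the frame rate and duration from each file's timestamps so that the next settings change is obvious.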